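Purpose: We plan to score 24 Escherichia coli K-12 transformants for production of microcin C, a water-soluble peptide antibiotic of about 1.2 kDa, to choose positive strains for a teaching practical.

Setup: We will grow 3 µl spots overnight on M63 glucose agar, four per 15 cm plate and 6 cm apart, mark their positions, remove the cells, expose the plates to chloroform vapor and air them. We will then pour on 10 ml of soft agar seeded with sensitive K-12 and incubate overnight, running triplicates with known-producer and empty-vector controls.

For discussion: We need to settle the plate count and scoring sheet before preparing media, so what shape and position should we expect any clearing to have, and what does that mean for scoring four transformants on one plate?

Microcin C is exported by growing cells and soaks into the agar, so it will still be there after we remove the spots. It will then diffuse up into the overlay while continuing to spread sideways. We should expect a roughly circular clearing centered on each mark, covering the old footprint and extending beyond it.

Its size makes the spacing worth checking. A large protein such as a colicin stays near its colony, but a 1.2 kDa peptide travels faster and might make a negative neighbor look positive. Assuming a diffusion coefficient of about 0.01 square centimeters per hour, its characteristic spread over two overnight incubations is a little over a centimeter. The visible edge also depends on yield and indicator sensitivity, so a strong producer might clear a radius of around 2 cm. Concentration falls steeply beyond that, however. Two equal zones would need radii of 3 cm to touch, and one would need nearly 6 cm to cover a neighboring mark. A centered square also leaves about 3 cm to the wall, so we can be quite confident of assigning each zone correctly.

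Chloroform should kill the remaining producers, and its vapor will not extract a water-soluble peptide. Any inhibition from residual solvent or spent medium should also appear with the empty vector. A more relevant risk is that microcin C enters cells through the YejABEF peptide transporter, and a rich, peptide-containing overlay could reduce sensitivity. Transport mutants may also grow as scattered colonies inside a real zone, which would still count as positive.

We should go ahead with four spots per plate, making the soft agar in M63 glucose too. The 24 transformants in triplicate need 18 plates, and one control plate per replicate brings us to 21. The sheet needs strain, plate, position, zone diameter and whether the zone is clear, turbid or absent. For the practical, we will choose strains giving centered clearing beyond any empty-vector effect in all three replicates.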